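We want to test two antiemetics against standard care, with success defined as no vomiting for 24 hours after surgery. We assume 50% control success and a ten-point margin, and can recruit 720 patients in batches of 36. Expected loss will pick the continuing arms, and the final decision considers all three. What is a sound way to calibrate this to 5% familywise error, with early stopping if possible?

The delicate part is that the amount of evidence on each arm depends on how its first evidence looks. Small samples sometimes look conclusive by chance, and if measurement then ends, nothing pulls them back. That probably explains why dropping by expected loss raises familywise error, even when the total and final rule stay fixed. Twelve unlucky controls could leave both antiemetics looking superior when neither is.

Control this through the size of the first stage. Start by checking that 720 patients analysed once give your desired power with type I error to spare, and revise the size or margin if they don't. Next, set all arms to 50% and switch dropping on, with no early stopping. Try first looks at 36, 72, 108 and so on, until no more than 5% of trials name a drug. Don't be surprised to need several batches.

After confirming power, tune the threshold of expected gain at which the trial stops, taking the largest that satisfies both targets. Finish with 5,000 fresh trials per scenario, which estimate error with a standard error of about 0.3 percentage points.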